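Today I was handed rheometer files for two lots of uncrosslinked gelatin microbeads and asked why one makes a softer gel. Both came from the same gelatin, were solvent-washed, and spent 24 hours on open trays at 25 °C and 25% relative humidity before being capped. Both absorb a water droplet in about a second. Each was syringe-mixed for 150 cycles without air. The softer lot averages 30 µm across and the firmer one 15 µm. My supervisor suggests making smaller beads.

I would suspect delayed hydration if the softer lot had been dried under high vacuum and mixed straight away, since slow-wetting beads bond late. These lots were both dried in air and both wet promptly, so that cause is absent and I have no reason to add a soak.

Cycle count and trapped air also match. That leaves size as the evident difference, and beads twice as wide can give a gel several times softer under equal mixing. I will report that reading and recommend the smaller beads, as suggested.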